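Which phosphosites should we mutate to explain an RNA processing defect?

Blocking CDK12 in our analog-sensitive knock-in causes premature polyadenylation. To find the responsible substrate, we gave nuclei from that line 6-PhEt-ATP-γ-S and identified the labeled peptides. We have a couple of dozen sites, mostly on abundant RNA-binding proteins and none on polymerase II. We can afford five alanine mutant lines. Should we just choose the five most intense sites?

Rebuild the list before choosing. The polymerase II C-terminal domain is a known CDK12 substrate, and its absence suggests that you are missing others. A knock-in can respond beautifully to inhibitor while labeling poorly, so the site you need may never have entered your ranking.

1. Most importantly, express additional tagged CDK12-AS in your knock-in. Show higher expression by immunoblot and cyclin K binding by immunoprecipitation. You might recover several times as many sites, but this is not broadly established, and occupied sites could also limit labeling.
2. Grow enough for two or more replicates, each with about 1 mg of nuclear protein. Your negatives are wild-type nuclei plus analog and overexpressing nuclei plus normal ATP.
3. Leave cells on ice for 15 minutes in 10 mM HEPES pH 7.4, 10 mM KCl and 2 mM MgCl₂ with protease inhibitors. Dounce them, centrifuge through 30% sucrose (1,000 × g, 10 minutes), and give three washes.
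4. Take up the nuclei in 2 mL of this buffer plus 0.5 mM MnCl₂ and 100 µM 6-PhEt-ATP-γ-S, with no competing ATP or GTP. Pellet after two hours of rotation at 30°C.
5. Treat aliquots with p-nitrobenzyl mesylate and probe for thiophosphate ester. Look for a clear gain over your original line and both negatives before paying for mass spectrometry.
6. Accept only sites found in every replicate and neither negative. Look for polymerase II in its noncanonical repeats, since trypsin cannot cut the consensus ones.
7. Overexpression can create false targets, so see which sites fall in inhibitor-treated cells with native kinase levels. Try a CDK12/13 inhibitor too, because CDK13 may compensate.

Spend your five lines on reproducible, inhibitor-responsive sites with a plausible role in RNA processing, after confirming them with purified kinase. Even the improved list cannot rule out proteins that it misses.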